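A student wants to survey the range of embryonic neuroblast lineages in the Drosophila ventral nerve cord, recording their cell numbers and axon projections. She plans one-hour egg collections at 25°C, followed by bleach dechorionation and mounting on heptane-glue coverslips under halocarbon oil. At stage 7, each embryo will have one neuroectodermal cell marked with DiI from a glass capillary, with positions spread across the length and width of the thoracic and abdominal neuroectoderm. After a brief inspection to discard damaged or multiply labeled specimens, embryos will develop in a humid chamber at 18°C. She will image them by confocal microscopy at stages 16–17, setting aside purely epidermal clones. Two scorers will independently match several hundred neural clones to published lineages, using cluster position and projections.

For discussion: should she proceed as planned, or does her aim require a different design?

Let's picture the finished catalogue misrepresenting the nerve cord even though both scorers agreed on every clone. They can judge only what was labeled and survived, so we should look upstream of the microscope.

Could we be marking the wrong cells, or marking too late? At stage 7, cellularization is complete and the neuroblasts have not yet begun to delaminate. DiI stays in the membrane of the marked cell and passes to its descendants, so we capture lineages from their beginning, including those whose founders leave the surface in later waves. Many marked cells will make only epidermis, but that costs effort without distorting the neural clones. Marking two neighbors could create a convincing false lineage, although the early inspection catches this when it is easiest to see.

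Could the dye fade until we undercount the largest families? Embryonic neuroblasts produce from a few to a few dozen cells, with little overall growth, so dilution should be tolerable, and a membrane dye suits fine axons. Illuminating DiI can damage cells, but she looks only briefly before the final imaging. Development at 18°C is slower, which does no harm because she chooses her endpoint by stage. Oil and humidity protect against drying.

That leaves sampling. With about thirty neuroblasts per hemisegment, several hundred clones give roughly ten per type on average. Some will be scarce, and a rare one could be missed, but she spreads her labels along both axes and wants a survey, without claiming completeness or true frequencies. Matching to known lineages could blur similar clones, yet position and projections together are usually distinctive. Her counts will reflect cells remaining after programmed death, which is appropriate for describing late embryonic anatomy.

I am fairly confident that none of these risks is large enough to mislead her. Marking single cells across many embryos gives both the breadth and the resolution her question needs, so she should proceed as planned.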